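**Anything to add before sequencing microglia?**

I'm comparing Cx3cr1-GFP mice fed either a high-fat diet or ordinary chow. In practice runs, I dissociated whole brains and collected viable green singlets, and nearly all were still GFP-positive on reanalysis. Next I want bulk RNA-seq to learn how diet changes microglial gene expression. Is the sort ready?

**Best answer:** Border-associated macrophages, monocytes and some NK cells express *Cx3cr1* themselves, so GFP purity cannot establish microglial purity. Likewise, zebrafish mpeg1.1:GFP captures neutrophils, metaphocytes, and NK-like and dendritic-like cells besides macrophages. Changing proportions can masquerade as regulation.

Add TMEM119 or P2RY12 staining and exclude CD206-high and Ly6C-positive cells. Under both diets, compare kept, discarded and total green fractions by qPCR for *Mrc1*, *Ccr2* and *Ncr1*, which should fall in kept cells. Check for discarded microglia too, since activation can lower your positive markers. Without validation, call the libraries Cx3cr1-positive cells.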